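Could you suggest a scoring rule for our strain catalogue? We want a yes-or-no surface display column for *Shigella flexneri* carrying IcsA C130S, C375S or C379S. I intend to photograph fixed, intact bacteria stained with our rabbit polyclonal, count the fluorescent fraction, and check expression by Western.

Enter "yes" for specific staining, which C130S retains, and "pending" for dark cells. C375S and C379S are exported and blot normally, yet at least one polyclonal misses them on fixed cells, so counting could give you two wrong entries.

Treat each pending strain and its parent, intact, with and without 20 µg/mL proteinase K at 37°C, then blot. Wild-type passenger must disappear while a protease-sensitive periplasmic protein survives in both. Also blot filtered, precipitated medium. When a mutant's passenger is digested like wild type and is shed, change its entry to "yes".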